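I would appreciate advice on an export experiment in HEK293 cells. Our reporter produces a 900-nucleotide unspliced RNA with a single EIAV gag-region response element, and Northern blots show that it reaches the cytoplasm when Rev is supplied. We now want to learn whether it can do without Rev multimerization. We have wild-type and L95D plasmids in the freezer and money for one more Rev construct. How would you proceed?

Spend the money on fusing an SV40 nuclear localization signal to the end of full-length L95D, ahead of the stop codon. Your freezer version is defective in nuclear localization too, so it would give a blank cytoplasmic lane even if multimers were unnecessary. The fusion partly repairs localization while leaving self-association severely impaired. E109K localizes normally, but retains enough self-association to make it a weaker test of dispensability.

Confirm the new protein's location by immunofluorescence and its poor self-association by co-immunoprecipitation. Then bracket your reporter with gag-element controls of roughly 400 nucleotides, which should remain active, and well over 1,200, which should be impaired. Losing both points to a generally faulty protein.

Blot total, nuclear and cytoplasmic RNA over a range of Rev doses, including wild type and no Rev. Read the amounts as well as the ratios, since retained RNA may decay.

A deficit clearly worse than the short control's supports dependence, whereas a small drop is inconclusive. Sustained export shows that this particular RNA tolerates poor multimerization. A longer version would need its own test.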